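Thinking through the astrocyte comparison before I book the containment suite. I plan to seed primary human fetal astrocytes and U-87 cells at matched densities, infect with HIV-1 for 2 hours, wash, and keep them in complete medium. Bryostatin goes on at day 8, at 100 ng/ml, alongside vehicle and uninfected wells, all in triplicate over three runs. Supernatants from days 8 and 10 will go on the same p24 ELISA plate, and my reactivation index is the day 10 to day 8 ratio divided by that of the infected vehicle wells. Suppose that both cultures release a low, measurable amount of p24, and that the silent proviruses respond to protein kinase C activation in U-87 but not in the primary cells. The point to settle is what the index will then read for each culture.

Let's start with where a p24 reactivation assay works best, in latently infected T-cell or monocytic lines. There we rely on new p24 coming from proviruses, on little leftover inoculum, and on treatment not greatly increasing the number of producing cells. We can check each of those for astrocytes.

Could bryostatin raise p24 by making the cells divide? Protein kinase C signalling can affect astrocyte proliferation, and vehicle wells wouldn't correct for a drug-specific effect. But we have only 48 hours, in cultures that have had eight days in complete medium and are probably crowded. To double the p24 released over that window, we would need twice as many producing cells on average throughout it, which means more than one extra doubling. That is unlikely, especially in contact-inhibited primary cells. The faster ordinary growth of U-87 is shared with its own vehicle wells and largely divides out.

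Then we have the background. Astrocytes take up and later release inoculum, and the ELISA can't tell that p24 from newly made protein. Most release should occur in the first few days, though, and what remains in the medium is common to both treatments. Bryostatin would have to discharge a substantial surviving store to mimic reactivation, which is unlikely by day 8. Old p24 mainly compresses a real response. As a rough illustration, if we start at 100 units and vehicle wells add 25 while treated wells add 75, tripled production gives an index of 175/125, or 1.4.

So we expect an index of about 1 for the primary astrocytes and above 1 for U-87. Low basal release gives us a usable denominator in both, and the comparison works as planned. We can't predict the size of the U-87 rise, and it will understate the fold change in production if old medium stays on, so we should handle the day 8 medium identically in all wells.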